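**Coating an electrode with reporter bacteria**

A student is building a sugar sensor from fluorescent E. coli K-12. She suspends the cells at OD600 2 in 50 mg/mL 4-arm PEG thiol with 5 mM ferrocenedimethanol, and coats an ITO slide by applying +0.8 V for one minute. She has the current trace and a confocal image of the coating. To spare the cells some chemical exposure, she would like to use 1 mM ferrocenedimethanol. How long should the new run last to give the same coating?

The usual approach is to integrate the original current and run the dilute mixture to the same charge. This assumes that each coulomb makes the same amount of gel, which fails with live cells. They probably reduce the oxidized mediator, sending it back to carry more current without forming crosslinks. Below about 2 mM, supply barely exceeds this loss, so expect very little gel at 1 mM even at her modest cell density.

She should stay at 5 mM, where a minute gives roughly 60 µm, until she has found her own minimum. To find it, she should deposit at 0.5–5 mM for 10–120 s with cells present, keeping the settling delay constant. Labeling about 0.1% of the PEG lets her measure rinsed gels by confocal microscopy. She should then plot thickness and trapped cell number against Q = ∫I dt for each concentration. A flat thickness curve calls for more mediator. Time becomes a useful control only well above that range. Much longer dilute runs are untested, so she should not count on them.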